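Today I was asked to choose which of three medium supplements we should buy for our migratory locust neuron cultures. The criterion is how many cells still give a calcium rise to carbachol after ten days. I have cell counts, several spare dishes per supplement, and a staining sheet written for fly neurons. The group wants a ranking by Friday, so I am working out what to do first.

I could easily mistake poor staining for poor health here. Cultured locust neurons quickly clear several common AM dyes from their cytosol, into organelles or out of the cell, so the fly recipe might make every supplement look bad. That evidence is only qualitative, so I will check on my spares. I will load 8 µM Cal-520 AM in HEPES-buffered L15 at 30 °C for 90 minutes, then admit calcium directly with 5 µM calcimycin, early in some dishes and late in others. I will rank supplements only once this ionophore gives strong signals throughout.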